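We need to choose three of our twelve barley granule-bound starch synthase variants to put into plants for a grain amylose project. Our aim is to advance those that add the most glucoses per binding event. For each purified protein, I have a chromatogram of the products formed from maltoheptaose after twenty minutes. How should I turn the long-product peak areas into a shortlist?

Hold the shortlist, because those areas mix chain preference with processivity. The barley enzyme looks distributive on short chains but appears processive from about eight glucoses, where activity roughly triples. Maltoheptaose sits on that boundary, which your variants might shift.

For each variant, measure relative rates, k, across lengths at equal, subsaturating molarity. Collect time courses on maltotriose and on maltooctaose or longer. At matched glucose incorporation, compare both with the distributive model dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c(n) is the concentration of length n. Favor variants whose excess share of multiple additions on the long acceptor survives extrapolation to zero conversion.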